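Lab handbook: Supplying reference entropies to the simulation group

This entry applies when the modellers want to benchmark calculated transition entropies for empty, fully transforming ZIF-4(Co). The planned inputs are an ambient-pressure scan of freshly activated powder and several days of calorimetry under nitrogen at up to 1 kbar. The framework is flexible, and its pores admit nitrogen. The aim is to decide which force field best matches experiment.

1. Take a wide ambient calorimetry scan and a room-temperature diffraction pattern before the campaign, and repeat both on the recovered powder. Everything else depends on this comparison. The zinc analogue emerges with its transition about 50 K higher and its entropy change per gram about ten times smaller, and long runs convert much of it to a dense polymorph. The cobalt form may be vulnerable too, in which case an unchecked benchmark could favour the wrong model.

2. If the peak moves or shrinks, or new reflections appear, file fresh and exposed results as different materials and follow steps 3 to 6. Pooling requires both unchanged measurements and an ambient point on the pressurized trend.

3. Repeat the ambient scan after successively longer exposures. Attach the post-exposure result to the pressure data, since it shares their history.

4. Obtain dT/dp from pressurized points only, because in the zinc form even the recovered ambient point falls below the line. Use isothermal pressure sweeps as an independent check on slope and heat.

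5. Determine by diffraction the mass fraction a of dense phase and b of framework that fails to transform on cooling. Report ΔS per total mass and ΔS/f, where f = 1 − a − b, since the simulations assume that everything transforms.

6. If b cannot be measured after exposure, substitute the fresh value. Assuming a and b do not overlap, ΔS/f is then a lower bound, so a model cannot be rejected just for exceeding it.

7. For pressure data on the empty framework, consider a non-penetrating fluid such as silicone oil AP 100. It may preserve the sample, and must pass step 1 as well.

8. Characterize each batch and recheck stored portions. Exposed zinc batches vary by tens of kelvin, and their heat declines further over a year or more of storage and reuse.

9. If the powder has changed, send the modellers the fresh entropy, corrected for its own active fraction, and exclude the nitrogen results from the force-field ranking.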